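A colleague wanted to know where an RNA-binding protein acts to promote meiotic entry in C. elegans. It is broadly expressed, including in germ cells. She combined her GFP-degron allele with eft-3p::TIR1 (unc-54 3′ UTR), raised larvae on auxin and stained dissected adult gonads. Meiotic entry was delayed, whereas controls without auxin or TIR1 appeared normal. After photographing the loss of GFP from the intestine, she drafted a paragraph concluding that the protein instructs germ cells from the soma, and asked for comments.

**Review:** The missing photograph is of the germ line. This driver can deplete tagged proteins there as well, so loss within germ cells could explain some or all of the delay. Her controls cannot separate those possibilities. Germline depletion is not documented widely, and laboratories disagree about it, so she should test her own strain.

She should repeat her dose, duration and stage, locate each gonad's middle plane with a separate germline marker, and average GFP across about three distal regions. After subtracting the signal of untagged animals carrying driver and marker, she should divide by the similarly corrected signal of tagged animals lacking TIR1. Every driver needs this measurement, with and without auxin.

She should then score meiotic entry using sun-1p::TIR1, ges-1p::TIR1 and lim-7p::TIR1. A delay with the first establishes a germline role. A delay with the intestinal or sheath driver supports her claim, provided germline GFP is preserved. Comparing germline-restricted and whole-animal RNAi would provide independent support.

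Meanwhile, the paragraph should say that depletion delays meiotic entry and that the responsible tissue remains unknown.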